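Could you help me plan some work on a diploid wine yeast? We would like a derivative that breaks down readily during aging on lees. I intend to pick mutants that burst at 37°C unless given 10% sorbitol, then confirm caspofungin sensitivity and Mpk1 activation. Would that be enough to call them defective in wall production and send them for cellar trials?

Not yet. In the laboratory diploid S288c, losing RGC1 and RGC2 gives exactly that profile through trapped glycerol, and Zymolyase actually lyses those cells more slowly than normal. This may not carry over to wine strains, so start by measuring each candidate's intracellular glycerol per A600 in unstressed log-phase YPD cultures, alongside its parent and fps1Δ. Compare Zymolyase lysis too. Where glycerol is several-fold elevated, knock out every copy of GPD1 and GPD2 and repeat your tests, controlling for general rescue with a known wall mutant. Send normal-glycerol, readily digested candidates to the cellar first.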